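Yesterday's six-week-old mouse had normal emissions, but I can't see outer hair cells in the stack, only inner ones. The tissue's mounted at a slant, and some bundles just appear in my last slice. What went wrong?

Most likely your stack ended before it reached the outer hair cells. Normal emissions mean they were largely present and working yesterday, and on a slanted mount they can lie well above or below the inner row. The bundles in your last slice are probably the start of them.

Put the same slide back on and focus past that slice, looking on the side away from the modiolus for three rows of V-shaped bundles. Then reset the limits while checking both edges of the field, with about 5 µm to spare at each end. You may need another 20 to 40 µm. Steps of 0.5 to 1 µm are fine for counting, or 0.2 to 0.3 µm for bundle detail. Increase laser power with depth if the signal fades.

If they don't appear, the nuclear or transmitted light channel should separate the remaining possibilities:

- If you can't focus deep enough, the tissue is probably upside down or too far from the coverslip. Try a 20x objective for its longer working distance, or remount with the bundles facing the coverslip.
- If the tissue ends raggedly or doubles over just beyond the pillar cells, the outer rows were torn off or folded during dissection. Image another stretch or the other ear, and leave more margin when trimming the lateral wall next time.
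- If three orderly rows of nuclei are there but unlabeled, it's the staining. Check that your marker labels outer hair cells, and restain with phalloidin and myosin VIIa or prestin.

True loss would show as phalloidin-labeled scars in an otherwise intact surface, and it would be surprising at a place where emissions were normal.

For flatter mounts, cut shorter pieces, trim away the spiral ligament and excess modiolar tissue, and use only a little mountant. A quick XZ scan before each stack will show the tilt and confirm that all four rows are included.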